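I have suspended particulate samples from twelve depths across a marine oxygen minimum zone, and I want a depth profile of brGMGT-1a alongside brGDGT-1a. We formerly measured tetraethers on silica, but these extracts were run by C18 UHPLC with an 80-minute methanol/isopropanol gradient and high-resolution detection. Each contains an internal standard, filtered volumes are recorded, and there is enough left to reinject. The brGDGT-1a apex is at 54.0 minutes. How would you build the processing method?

Build it around 54.0 to 55.0 minutes, where brGMGT-1a is most likely to sit on the tail of brGDGT-1a. A double peak at roughly 54.4 and 54.7 minutes is a sensible first expectation.

It is tempting to reason that a compound eluting some 20 minutes late on silica must come early on C18, especially since isoprenoid GMGTs do come early. That reasoning fails for brGMGT-1a, for reasons that are not established, and an early window could give you an empty profile.

First, make retention relative to brGDGT-1a (m/z 1022.010) in every file. Extract m/z 1019.994, inspect the following minute, and then list any other peaks along the trace. Hold both extractions to about 3 ppm, because brGMGT-1a carrying two carbon-13 atoms falls only about 9 ppm short of the anchor's mass.

Second, reinject to obtain MS/MS of each listed peak. Ready loss of an entire alkyl chain points to an unbridged lipid such as brGDGT-1b, which shares the target's formula. Suppression of that loss supports the bridge. Require this evidence even for peaks at the predicted times.

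Third, put a characterised brGMGT-bearing extract through your old silica method and the new one. Compare distributions and record the actual C18 delays. The suggested offsets come from just one method, and your column may shift or merge the pair. They should not be extended to more methylated homologues without checking.

Finally, add the areas of both confirmed peaks, including [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ wherever detected. Leave open which silica isomers they correspond to. Treat the brGDGT-1a adducts likewise, normalise to the internal standard and litres filtered, and plot against depth. Each curve shows how that lipid changes through the water column, although their quotient is not a true abundance ratio without response factors.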